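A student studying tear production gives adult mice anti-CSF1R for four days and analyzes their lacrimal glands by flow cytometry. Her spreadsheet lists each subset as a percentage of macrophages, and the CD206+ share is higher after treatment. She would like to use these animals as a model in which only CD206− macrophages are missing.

1. Does the higher share establish that CD206+ cells were spared? No. Their share also rises if both subsets shrink and the other shrinks more.

2. Can salivary gland findings settle the matter? No. Brief blockade can deplete unequally there, but CD206+ outcomes range from relative sparing to marked loss between labs, and other tissues may differ.

3. What should she do? She should pilot her regimen, divide treated by isotype counts per gland for each subset, and examine sections stained for IBA1 and CD206. She can claim selectivity only if both checks support it.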